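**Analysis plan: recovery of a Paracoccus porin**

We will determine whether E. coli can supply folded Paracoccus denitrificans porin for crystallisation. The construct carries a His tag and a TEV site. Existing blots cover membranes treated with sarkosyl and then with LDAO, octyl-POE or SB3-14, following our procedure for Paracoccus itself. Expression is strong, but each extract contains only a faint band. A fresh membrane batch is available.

These blots arise from two successive treatments, so each band reflects sarkosyl exposure as well as the second detergent. Sarkosyl can strand an otherwise extractable recombinant porin in the pellet, even when the procedure suits the native organism. We will therefore not score insolubility as misfolding.

**Primary comparison.** Fresh total membranes will be divided before any detergent is added. Half will receive sarkosyl and half buffer alone. Portions of each will be extracted with 1% SB3-14 or 5% Elugent overnight at 4 °C and centrifuged at 100,000 × g for one hour. All pellets and supernatants, including washes, will be blotted at equal membrane equivalents.

**Decision rule.** We will omit sarkosyl if it clearly reduces recovery, relying on nickel chromatography and gel filtration to remove inner membrane proteins. Otherwise it stays, since many porins tolerate it and evidence of harm is limited. The chosen detergent must also pass a small cleavage test, as TEV can be inactive in SB3-14.

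**Folding endpoint.** We will assess the purified protein by oligomeric state and by unheated versus boiled gel mobility.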